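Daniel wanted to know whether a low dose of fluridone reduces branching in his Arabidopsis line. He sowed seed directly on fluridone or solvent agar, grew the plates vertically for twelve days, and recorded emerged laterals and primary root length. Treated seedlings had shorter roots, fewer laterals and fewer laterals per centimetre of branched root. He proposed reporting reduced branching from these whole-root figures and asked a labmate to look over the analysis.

Compare whole-root counts between treatments just as Daniel proposes, showing lengths beside them and treating plates as the replicates. His density is also suitable: emerged laterals divided by the distance from the root–shoot junction to the youngest emerged lateral. Seedlings without laterals stay in the counts as zeros, although that density is undefined for them.

Whole-root figures become misleading when seedlings are moved onto fluridone partway through growth. Root made beforehand then gains laterals while root made afterwards bears fewer, and the two must be scored separately. Daniel's seeds germinated on the drug, so every part of each root developed under treatment. There is no earlier, untreated segment and no boundary to draw.

Since number and density both fall, he can report reduced branching under continuous fluridone, with effect sizes and confidence intervals. He should attribute it to the treatment without naming a particular hormone, because blocking carotenoid synthesis affects several products. The analysis can go ahead without rescoring.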